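Read the nitrogen analysis alone, and you might declare a polymer film fully crosslinked. Yet when chains bearing acetoacetate groups are joined with 1,3-diaminopropane, a generous excess of linker gives a film that softens at a lower temperature, even after the surplus is driven off. Linkers anchored at one end probably curl into rings, wasting attachment sites.

Something similar happens when a nanobody, a small antibody fragment, is fastened to a liposome. Reducing agent frees the one sulfur intended as an anchor, but harsh reduction probably opens an internal bond too. Nearly all the protein couples, while less has the single attachment you wanted. In both cases, the preparation looks complete after useful output has begun to fall.

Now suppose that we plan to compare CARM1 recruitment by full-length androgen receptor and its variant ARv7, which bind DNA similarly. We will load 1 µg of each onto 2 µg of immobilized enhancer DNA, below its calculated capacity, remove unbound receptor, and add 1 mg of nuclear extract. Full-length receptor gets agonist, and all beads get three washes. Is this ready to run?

Notice that we justified the dose by how well the first step goes, although we care about the second. Extra input can encourage competing processes that the first step never reveals. DNA binding is our nitrogen analysis, and captured coactivator is our properly linked product. ARv7 can recover less coactivator at 1 µg than at a quarter of that, so we could call a strong recruiter weak. The chemistry differs, of course. Receptor shed from the beads might hold coactivators in solution, but that is untested.

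So the plan isn't ready. More factor can reduce recovery even below DNA capacity, with unbound factor removed, and isoforms can have optima several-fold apart. Take each through the complete pulldown in twofold steps from 0.06 to 4 µg, with a no-factor control. Blot for an established coactivator of both, and compare CARM1 at each isoform's lowest input giving near-maximal recovery of that benchmark.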